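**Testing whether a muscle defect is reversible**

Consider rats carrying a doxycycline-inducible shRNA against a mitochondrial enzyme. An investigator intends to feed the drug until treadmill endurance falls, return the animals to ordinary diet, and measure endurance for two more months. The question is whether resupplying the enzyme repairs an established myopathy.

Stopping an inducer changes drug exposure as well as gene silencing, so improved endurance would have two possible sources. Neither continuously induced animals nor drug-fed wild types tell them apart.

In adult mice with body-wide frataxin knockdown, weight and motor performance can rebound after doxycycline withdrawal although brain, heart and muscle remain profoundly depleted. Laboratories report mixed results, and the drug's contribution with other targets or species is an open question. For these rats, the enzyme's return must therefore be measured directly.

Blot limb muscle, heart and any other affected tissue when endurance first rises, alongside samples from still-induced and wild-type rats. This reveals whether function is running ahead of protein. To test causation, supply an shRNA-resistant copy of the gene during continued doxycycline, aiming for normal expression, since excess protein can itself do harm. Improvement under those conditions shows that the enzyme is sufficient, though failure does not establish a drug effect.

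The investigator should build the study around transgene, empty-vector and vehicle groups maintained on doxycycline, with the withdrawn rats as a comparison.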